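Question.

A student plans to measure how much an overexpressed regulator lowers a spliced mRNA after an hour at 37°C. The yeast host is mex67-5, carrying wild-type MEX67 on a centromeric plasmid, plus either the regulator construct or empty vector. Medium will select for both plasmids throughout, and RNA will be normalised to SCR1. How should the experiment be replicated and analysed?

Model answer. Plasmid loss is the obvious concern, but continuous selection deals with it. The design also suggests a control whose own treatment mimics the test effect, which would shrink the difference and defeat any amount of replication. In export-blocked yeast, the nuclear exosome can deplete retained mRNA and so conceal repression. Reports are inconsistent, so a blocked strain should be checked against mex67-5 rrp6Δ, harvested while empty-vector spliced RNA is still abundant.

That depletion depends on retention, however. The mex67-5 allele is recessive, and the wild-type copy keeps export running at 37°C. There is no block, so no deletion is needed.

The student should grow about four independent transformants per construct, shift and harvest them together, and calculate 1 − construct/empty vector from normalised spliced RNA. The confidence interval should treat transformants as the replicates.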